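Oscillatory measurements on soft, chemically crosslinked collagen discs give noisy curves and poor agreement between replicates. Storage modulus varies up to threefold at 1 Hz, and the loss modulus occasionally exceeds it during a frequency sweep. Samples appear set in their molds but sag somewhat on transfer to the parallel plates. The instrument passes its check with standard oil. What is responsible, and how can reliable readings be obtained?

The likeliest cause is transfer damage and uneven plate contact, since sagging discs rarely load reproducibly. Too little crosslinker can also leave a barely connected network that looks set but sags and reads erratically. Slip and instrument limits may contribute, and an oil check excludes neither.

1. Cast directly between the plates if possible, with a 0.5 to 1 mm gap and a solvent trap. Otherwise, slide flat discs matching the plate diameter off a support film. Lower the plate slowly to full contact, using a consistent compression of about 5 to 10%.
2. Prevent slip with sandblasted plates or waterproof sandpaper on both faces, and wick away surface liquid. A modulus that depends on sample thickness suggests slip.
3. Check the raw signal. Keep torque at least ten times the instrument minimum, using a larger plate if needed. Choose strain from an amplitude sweep, typically 0.5 to 1%, and sweep about 0.1 to 2 Hz. Discard points where raw phase exceeds roughly 150°, because inertia dominates there on single-head instruments.
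4. Check curing with a time sweep at 1 Hz. G′ should plateau well above G″. If it does not, extend the cure, check pH and crosslinker freshness, and try doubling the dose. For 0.3 wt% acidic tilapia collagen gelled directly with EDC/NHS, start at about 22 mM EDC and 2.2 mM NHS.

The quickest test is to compare three gels cured in place with three transferred discs. If only the former agree, handling is responsible. If both scatter despite adequate torque, look at crosslinker dose, mixing and pH.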